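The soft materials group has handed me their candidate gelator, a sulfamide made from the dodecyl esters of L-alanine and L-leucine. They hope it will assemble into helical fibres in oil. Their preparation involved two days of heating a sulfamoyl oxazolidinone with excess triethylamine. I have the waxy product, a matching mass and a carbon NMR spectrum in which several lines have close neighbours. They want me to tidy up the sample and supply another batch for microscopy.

My usual move would be an acid wash and a silica plug, but neither is likely to help if those neighbours belong to a diastereomer. Both stereocentres have acidic hydrogens and spent days in hot base. With independent inverted fractions p and q, the wrong diastereomer amounts to p(1−q) + q(1−p), so it could be half the wax.

I'll see whether the pairs fall at α, β and carbonyl carbons, then integrate resolved NH signals. Spiking with a reference made from D-alanine will test the assignment. The evidence comes only from aspartate and glutamate derivatives, so I have to measure this case.

For the new batch, I'll heat the alanine ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride at 60 °C for 24 hours, base-free and with the gases trapped. I'll evaporate, stir with ether, filter and concentrate. That sulfamoyl chloride goes into ice-cold dichloromethane with 1.1 equivalents of the leucine salt, and about 2.1 equivalents of triethylamine go in last. After half an hour at room temperature I'll wash and chromatograph, checking the ratio on both sides of the column.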